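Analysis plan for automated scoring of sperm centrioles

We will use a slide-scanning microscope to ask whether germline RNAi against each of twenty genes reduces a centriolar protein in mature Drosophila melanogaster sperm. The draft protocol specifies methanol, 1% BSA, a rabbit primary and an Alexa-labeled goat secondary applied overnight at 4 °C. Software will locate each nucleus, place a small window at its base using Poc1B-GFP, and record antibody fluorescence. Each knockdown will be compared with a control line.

Fluorescence in this window can come from the secondary antibody itself. In mature fly sperm prepared this way, most goat and donkey IgG conjugates label the nuclear base whether or not a primary is present. The software would count that light as protein, so a knockdown that removes the target could appear to retain it. Restricting the window to GFP-positive pixels does not solve this, because the unwanted signal partly overlaps Poc1B-GFP.

1. We will amend the protocol to use an anti-rabbit alpaca VHH or chicken IgY secondary. These avoid the background, making this the decision on which the measurements depend most.

2. Each staining batch will include a slide receiving only that secondary and a slide receiving no antibody. Both will share the samples' processing, exposure and window placement.

3. Only mature sperm will contribute to background estimates. Spermatocytes and early spermatids will be filtered out, since their centrioles can remain unlabeled by a conjugate that marks mature cells.

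4. We will inspect the two controls before comparing genotypes. A spot at the nuclear base found only with the secondary will identify reagent background. Any pilot scans made with the goat conjugate will be treated as suspect and checked in the same way using that conjugate.

5. The primary will be assessed separately against matched nonimmune rabbit IgG, because an empty secondary-only window gives no information about its specificity.

6. We will subtract local background, summarize intensity for each male, and present the staining controls alongside the genotypes.

The low background of IgY and VHH is known from a few conjugates used alone and does not tell us their sensitivity in this assay. Windows without signal will accordingly be reported as having no detectable staining. Knockdowns will be ranked using the IgY or VHH data only.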